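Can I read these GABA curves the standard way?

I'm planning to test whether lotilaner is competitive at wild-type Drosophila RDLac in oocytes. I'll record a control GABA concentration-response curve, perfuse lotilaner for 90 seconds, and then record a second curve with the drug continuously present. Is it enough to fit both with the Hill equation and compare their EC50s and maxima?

A rushed analysis that scales each curve to its own maximum would erase any loss of maximal response, which is the main thing you need to see. Normalize both to the same cell's control maximum and your plan is fine.

Lotilaner does need special handling when it arrives together with GABA on unexposed receptors. At 100 nM with 1 μM GABA, it enlarges the first peak before inhibiting later ones. Your drug curve starts after 90 seconds of exposure and stays in lotilaner, so you aren't recording that first encounter and need no extra onset series.

Fit I = Imax / [1 + (EC50/[GABA])^h] to each curve, with h as the Hill slope. Match the solvent, allow recovery between pulses, and take GABA high enough to define the plateau. Then compare the paired estimates across cells.

A parallel rightward shift with the maximum preserved is consistent with competition. If saturating GABA cannot restore the maximum, conclude that the antagonism is insurmountable under your conditions, as expected of a noncompetitive antagonist.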